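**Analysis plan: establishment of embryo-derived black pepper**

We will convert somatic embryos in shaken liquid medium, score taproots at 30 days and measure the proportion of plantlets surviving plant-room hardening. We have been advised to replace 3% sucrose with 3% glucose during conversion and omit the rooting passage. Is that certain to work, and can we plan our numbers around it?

The switch is dependable in Karimunda and its selection Sreekara, and is a reasonable but untested first choice for unrelated cultivars. Sucrose conversion produces weak taproots and loses about half the plants in hardening, even with a rooting passage. Glucose produces thick, branching taproots and largely prevents those deaths. We will therefore plan for few losses and report survivors over plantlets potted for each flask. Embryos will be multiplied on 1% sucrose, because 3% glucose barely supports multiplication, then converted in 3% glucose and potted directly on day 30.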